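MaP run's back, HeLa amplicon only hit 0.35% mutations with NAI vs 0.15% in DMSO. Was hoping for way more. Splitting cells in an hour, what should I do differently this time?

Split as usual, because that run may well have worked. An amplicon average of 0.35% against 0.15% is modest but within the usual range for NAI in cells. Most nucleotides barely react, so the mean hides the useful peaks. Seed a few extra wells to be 70 to 80% confluent on probing day, in case you need a repeat.

Use the hour to plot the background-subtracted rate per nucleotide, with primer sites excluded. If you have distinct peaks around 1% or higher, quiet stretches between them and at least 5,000 reads per position in both samples, keep the conditions and make the next experiment your replicate. If the profile is merely noisy at low depth, sequence deeper.

If it is flat despite good depth, suspect hydrolyzed or underdosed NAI first. Take a fresh aliquot of 2 M stock in anhydrous DMSO and compare 100 and 200 mM for 15 minutes at 37 °C, with matched DMSO controls. Wash off the serum, dilute the NAI into warm PBS immediately before use and mix well. Quench with excess DTT, and collect any cells that lift, especially at the higher dose.

Next, check the reverse transcription, since adducts can cause stops instead of mutations and those cDNAs drop out of an amplicon library. For SuperScript II, use 6 mM freshly added MnCl₂ in place of magnesium, for 3 hours at 42 °C. The supplied first-strand buffer contains magnesium, so make your own. Also confirm that your pipeline counts deletions, which carry a good share of the signal with this enzyme.

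The most useful extra sample is purified HeLa RNA, refolded and treated with the same NAI. Strong signal there with weak signal in cells points to delivery or protein protection, while weak signal in both points to the reagent or RT. If only the cells stay weak, try 2A3, which generally gives better signal in cells, or DMS if A and C information is enough.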